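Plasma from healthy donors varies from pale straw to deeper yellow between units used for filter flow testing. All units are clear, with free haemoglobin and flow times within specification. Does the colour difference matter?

No, pale straw to deeper yellow is the normal range for healthy donor plasma. With clear units, and both free haemoglobin and flow times within specification, you can use them all.

The colour comes mainly from bilirubin and dietary carotenoids, which vary between people and between donations. At normal concentrations these pigments have no meaningful effect on viscosity or filter blockage. Flow depends much more on temperature, protein concentration, lipids and any clots or precipitate.

There is no need to match units by colour or add extra tests. Just record the appearance with the unit number and keep your thawing procedure and test temperature consistent, since colder plasma runs more slowly. When comparing filters or lots, split the same unit or pool between them so that donor variation cancels out. If different operators keep querying the shade, a photograph of acceptable units against a white background makes a handy bench reference.

For future deliveries, the appearances worth checking against your acceptance criteria are pink or red plasma, which suggests haemolysis or red cell carryover, and milky plasma, which suggests lipaemia. Set aside anything with clots, unexplained cloudiness or particles that persist after proper thawing. Nothing you describe in the current units calls for repeating the runs.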